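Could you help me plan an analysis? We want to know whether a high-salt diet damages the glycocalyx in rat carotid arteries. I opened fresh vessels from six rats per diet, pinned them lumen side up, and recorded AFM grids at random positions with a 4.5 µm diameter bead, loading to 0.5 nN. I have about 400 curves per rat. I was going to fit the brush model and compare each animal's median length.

Excised endothelium is a patchwork of covered and bare sites, and both return a brush length. Bare cells often stiffen with depth, which the model mistakes for a short brush on a stiff cell. Your medians would therefore make lost coverage look like thinning.

Keep curves without a modulus plateau. Fit F = (16/9)E√R δ^(3/2) near contact and near peak load, with bead radius R and indentation δ. From the deep fit's contact position Z₀, calculate h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the tissue. Then fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9.

Before interpreting anything, fit a two-component Gaussian mixture to log deep modulus and log L, using many random starts. The long, soft cluster is covered. Compare diets on each rat's covered fraction and, separately, its geometric mean length from covered sites only.

This approach has limited validation, and the mixture always returns two groups, so check that the clusters are distinct and map into patches.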